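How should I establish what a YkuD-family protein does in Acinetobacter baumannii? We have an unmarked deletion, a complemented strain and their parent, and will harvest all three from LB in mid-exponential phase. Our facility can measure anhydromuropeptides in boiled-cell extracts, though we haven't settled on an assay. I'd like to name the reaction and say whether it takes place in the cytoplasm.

Best answer: Most people would worry about effects on neighbouring genes, but your complemented strain will test for those.

Think instead about where the molecules on offer come from, because they are debris from a larger structure. Debris reflects how that structure was built as well as what happened after demolition, so an early change can imitate a late one.

Here the structure is the wall, where a periplasmic L,D-transpeptidase generates tripeptide stems. Delete it and the fragments shift toward tetrapeptide, just as they do without the cytoplasmic L,D-carboxypeptidase. You could name the wrong enzyme, and complementation would rescue the shift either way.

Anhydromuropeptides alone cannot separate these enzymes, so make three comparisons with the parent. Measure UDP-MurNAc-tetrapeptide, which should go from undetectable to abundant without the carboxypeptidase, but stay undetectable without the transpeptidase. Profile muramidase-digested sacculi, where loss of 3-3 cross-links and tripeptide stems indicates the transpeptidase. Then delete the importer gene ampG in both backgrounds and analyse cells and supernatant. A cytoplasmic enzyme should no longer affect anhydro-tetrapeptide levels, whereas a persisting difference suggests action before import.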